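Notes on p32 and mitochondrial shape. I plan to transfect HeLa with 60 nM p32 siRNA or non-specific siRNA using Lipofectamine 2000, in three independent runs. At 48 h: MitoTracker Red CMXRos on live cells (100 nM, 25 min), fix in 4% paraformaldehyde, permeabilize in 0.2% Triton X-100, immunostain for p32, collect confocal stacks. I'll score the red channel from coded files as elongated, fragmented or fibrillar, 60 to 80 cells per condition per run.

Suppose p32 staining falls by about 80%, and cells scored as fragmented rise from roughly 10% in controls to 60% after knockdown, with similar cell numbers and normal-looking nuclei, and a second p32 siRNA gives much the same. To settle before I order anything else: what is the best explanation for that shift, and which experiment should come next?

My first question is whether the red channel faithfully shows shape. CMXRos uptake depends on membrane potential, and p32 loss can impair respiration, so could continuous tubules be labelled in patches? To explain this shift, that would have to mislead me in about half of all cells. Yet a connected tubule is largely electrically coupled, so partial depolarisation should mainly dim it along its length. Severe depolarisation would give faint, diffuse staining and itself tends to cause real fragmentation. If I see distinct, scorable puncta, patchy labelling is an unlikely explanation.

Could I be seeing toxicity or an off-target effect? The siRNA dose is fairly high, but the control shares the dose and lipid, and a second sequence reproduces the phenotype. Similar cell numbers and normal nuclei also argue against apoptosis on anything like the scale needed to fragment 60% of cells.

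So I turn to the balance of fusion and fission. Since p32 lives mainly in the matrix and supports mitochondrial translation, a direct action on the outer-membrane fission machinery seems less likely than an indirect one. Respiratory or inner-membrane stress could activate OMA1, which cleaves the long OPA1 forms needed for fusion, and continuing fission would then break up the network. Mitofusin loss or increased Drp1 activity could look the same, so the images cannot choose between these routes.

I read the shift as real mitochondrial fragmentation caused by p32 depletion, with reduced fusion as my leading hypothesis. Next I would immunoblot control and both knockdowns at 24 and 48 hours for long and short OPA1, Mfn1, Mfn2, and total and phosphorylated Drp1, alongside p32, using brief CCCP treatment as a positive control for OPA1 cleavage. Loss of long OPA1 would make OMA1 co-depletion the follow-up, whereas intact fusion proteins would send me towards Drp1 recruitment and a direct fusion assay.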